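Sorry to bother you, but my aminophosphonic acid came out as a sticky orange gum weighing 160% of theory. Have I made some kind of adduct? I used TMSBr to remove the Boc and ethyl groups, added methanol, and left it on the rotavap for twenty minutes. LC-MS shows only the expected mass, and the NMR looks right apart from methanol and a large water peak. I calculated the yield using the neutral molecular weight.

An adduct is unlikely. You almost certainly have the hydrobromide salt, still holding water, methanol and excess HBr. Methanol converts leftover TMSBr into HBr, which protonates your amine, and these salts are often hygroscopic gums. LC-MS shows the same ion either way, and the orange color is usually a trace of bromine or related impurities.

Each HBr adds 81 g/mol, so if your neutral molecular weight is 200, the monohydrobromide alone gives 140% of theory. Solvent easily explains the rest. Recalculate with one HBr per basic nitrogen, then work it up as follows:

- Co-evaporate three times with methanol or acetonitrile, then leave it under high vacuum overnight with a cold trap and a KOH trap. Weight that disappears was solvent or free HBr, while a persistent excess is mostly counterion.
- Triturate with dry ether or acetonitrile, scratching or sonicating, to remove color and encourage a solid. If it stays gummy, dissolve it in water and freeze-dry.
- If you want the neutral zwitterion, dissolve the gum in minimal ethanol or methanol and add 5 to 10 equivalents of propylene oxide dropwise with ice cooling. Stir for a few hours at room temperature, collect the precipitate and wash with cold ethanol. Use the hood, as propylene oxide is volatile and carcinogenic.
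- If nothing precipitates, load it onto Dowex 50 in the acid form, wash with water until bromide-free, and elute with dilute aqueous ammonia. Freeze-drying may leave some ammonium salt.

For the true yield, run quantitative proton NMR on a weighed portion in D2O against maleic acid, and take a phosphorus spectrum to check for monoethyl ester. Silver nitrate in dilute nitric acid will quickly confirm bromide as a cream precipitate.

The salt is often fine for the next step if you allow extra base. For assays, make stocks from the measured content and check their pH.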